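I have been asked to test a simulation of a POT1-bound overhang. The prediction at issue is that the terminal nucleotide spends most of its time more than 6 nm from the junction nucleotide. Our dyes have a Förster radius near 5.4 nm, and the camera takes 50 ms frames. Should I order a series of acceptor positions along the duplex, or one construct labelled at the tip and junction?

This resembles the experiments in which one separation is made to speak for an entire conformation. They go wrong because an end can swing toward an unlabelled spot while staying distant from the labelled one. With POT1, a junction acceptor can understate looping toward the duplex interior.

For that to mislead me, though, my conclusion would have to reach beyond the labelled sites. This prediction names two nucleotides, and I can put the dyes on those two. An acceptor further inside would measure a distance that nobody has asked about.

I will order the single tip-and-junction construct, record bare and bound DNA, and report how much time the complex spends below the efficiency expected at 6 nm, roughly 0.35, treating the distance conversion as approximate.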